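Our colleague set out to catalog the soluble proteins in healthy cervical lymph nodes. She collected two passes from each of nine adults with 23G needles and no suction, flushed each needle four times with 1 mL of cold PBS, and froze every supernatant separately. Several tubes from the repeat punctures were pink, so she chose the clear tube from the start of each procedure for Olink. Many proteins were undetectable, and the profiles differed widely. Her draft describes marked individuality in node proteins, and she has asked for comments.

Assay the stored first flush of each second pass before concluding anything about individuality. A needle carries only microliters, so after roughly hundredfold dilution, uneven recovery can look like biological variation. First passes tend to give weaker, more erratic profiles, and choosing clear tubes may have selected the poorer samples. Do not top up with later flushes, which hold less protein.

The pink color should be recorded and its contribution tested. Invite some donors back, fill a 23G needle with finger-prick blood, and flush it with 1 mL of ice-cold PBS. Spin and freeze it exactly as the aspirates were, normally at 400 g for five minutes and then at −80°C. Apply a single detection threshold and count the aspirate proteins missing from each donor's control. Blood carryover is an unlikely explanation for those proteins, although lymph or damaged cells could supply them.

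The size of the second pass's advantage remains uncertain, so compare the passes on this count, total signal, and agreement between donors. If the profiles converge, the draft's conclusion needs revising.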